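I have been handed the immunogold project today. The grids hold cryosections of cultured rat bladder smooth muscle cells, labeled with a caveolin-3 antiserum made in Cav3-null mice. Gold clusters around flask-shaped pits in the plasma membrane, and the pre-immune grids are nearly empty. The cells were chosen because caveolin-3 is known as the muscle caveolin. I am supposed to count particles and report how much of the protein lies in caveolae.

My first question is how much caveolin-3 these cultures contain. Its abundance in skeletal muscle tells me little about passaged bladder cells, where I expect plenty of caveolin-1 in the very same pits. Even an electron microscope cannot show which protein sits under a gold particle.

The immunized mice made their own caveolin-1, but animals can still produce antibodies that recognize a paralog they express. Those antibodies would appear after immunization, so the empty grids do not exclude them.

In a simple linear model, caveolin-3 accounts for T/(T + rP) of the gold, where T is its abundance, P is that of caveolin-1, and r is the relative reactivity toward caveolin-1. With T near zero, even a small r could explain everything I count. I will therefore work in this order.

1. I will blot our cells, at the passage used for sectioning, beside skeletal muscle and probe for all three caveolins. Each blot gets 25 µg of lysate and about 2–8 ng of purified standards, adjusted until they bracket the signals.
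2. I will identify the bands in mouse heart, which contains both proteins. The caveolin-3 band must vanish in Cav3-null tissue. One that stays, weakens in Cav1 heterozygotes and disappears in Cav1 nulls points to caveolin-1, although caveolin-2 also falls in those nulls and needs checking against its standard.
3. I will label control cells and verified knockdowns of each caveolin together, since blots cannot predict reactivity after fixation or prove absence. I will count total gold, because depleting caveolin-1 also removes pits.
4. If I find cross-reactivity, I will adsorb the serum against the purified paralog and repeat the checks. If caveolin-3 is undetectable, I will move to myotubes that express it.

Meanwhile, my report will say only that the antiserum labels caveolae.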